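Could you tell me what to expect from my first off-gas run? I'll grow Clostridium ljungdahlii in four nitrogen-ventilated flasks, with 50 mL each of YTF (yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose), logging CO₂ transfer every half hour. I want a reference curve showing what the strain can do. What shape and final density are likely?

Your recipe specifies the sugar but leaves minor nutrients to chance, and an organism missing one can seem incapable when it is merely underfed. Certain bacteria, for instance, repel fly larvae from yeast paste on nutrient agar but not on plain agar, probably because even yeast doesn't feed them enough to make the repellent.

Your extracts are similarly less generous than they look. Expect CO₂ transfer to rise, then flatten with fructose remaining, and the culture to finish a little above OD 1 in two days. All four flasks may agree, and acidification will look responsible.

The known limit in YTF is iron. Add 5.6 mg/L iron(II) sulfate heptahydrate (20 µM) to two flasks. They should approach OD 2 in about a day. Use their curve as your reference once it climbs to a sharp drop at sugar exhaustion.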